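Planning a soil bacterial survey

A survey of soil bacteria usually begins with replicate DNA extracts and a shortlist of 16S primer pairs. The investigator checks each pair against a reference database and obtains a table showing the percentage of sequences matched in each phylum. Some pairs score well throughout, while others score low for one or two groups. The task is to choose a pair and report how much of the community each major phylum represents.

The table cannot reliably tell you even the direction of a phylum's error. Coverage counts database entries passing a cutoff, whereas read share equals pᵢaᵢ / Σ(pⱼaⱼ), where p is starting share of gene copies and a is fold amplification. A poorly covered phylum will be overrepresented whenever its local members amplify better than the community average.

First, score every pair by both plain mismatch counts and PrimerProspector's weighted scores. The more lenient plain counts may follow sequencing better, so reject nothing yet. Next, sequence the same extracts with each pair under production conditions. On those extracts, run qPCR for total bacteria, dominant phyla and flagged phyla. For each phylum, calculate:

Ratio = read share / (phylum copies / total bacterial copies).

Look for ratios above one as carefully as for ratios below it, allowing for replicate variation, because one inflated group depresses the others. Choose on qPCR agreement, richness at equal depth, reproducibility and few organelle reads.

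Evidence for such reversals is limited, and qPCR has its own biases. Confirm important disagreements with a mock community.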